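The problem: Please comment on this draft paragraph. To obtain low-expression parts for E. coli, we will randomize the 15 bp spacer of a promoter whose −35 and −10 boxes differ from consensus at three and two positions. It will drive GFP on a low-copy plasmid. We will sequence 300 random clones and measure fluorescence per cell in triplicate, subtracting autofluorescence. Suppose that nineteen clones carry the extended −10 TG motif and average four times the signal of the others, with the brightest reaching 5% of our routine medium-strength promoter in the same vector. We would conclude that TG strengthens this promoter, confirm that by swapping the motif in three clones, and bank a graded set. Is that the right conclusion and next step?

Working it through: The first thing to test is whether nineteen clones is a plausible number. A specified dinucleotide at a fixed position appears once in sixteen random sequences, which predicts about nineteen among 300. There is no hint that the motif was selected against or enriched during cloning.

Could something else in those spacers explain the difference? Spacer composition affects promoter strength, and random sequence occasionally creates a new promoter. However, the other thirteen positions vary independently among the TG clones, so those effects should fall on both groups. One exceptional clone could inflate a mean, but your motif swaps test causation in fixed backgrounds and would expose that. The spacer also lies upstream of the transcription start, so the message and its translation should ordinarily be unchanged.

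Next is whether the promoter is too weak to measure. With the brightest clone at 5% of your medium standard, the dimmest may lie close to autofluorescence, which could make the exact fourfold ratio imprecise. Yet background noise would not preferentially brighten clones carrying TG, and you have triplicates, background subtraction and 281 comparison clones. The direction of the effect survives. At this expression level on a low-copy plasmid, GFP burden and detector saturation are also implausible explanations.

Finally, does such low output contradict a real benefit from TG? It is established biology that sigma 70 contacts the extended −10 motif and that this contact can compensate for poor core elements. A promoter with five mismatches has plenty of room to benefit while remaining weak. That ceiling would disappoint someone seeking strong promoters, but you want low-expression parts, and your comparison uses the same vector. Your claim is also properly limited to this promoter.

I am confident that the conclusion is reasonable on the results you describe, and the confirmation you propose is the right one. Keep the paragraph as drafted, swap the motif in three clones, and bank the graded set.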